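Fluorescence polarization finds inhibitors by watching them displace a dye-labelled peptide from a protein. Yet adding the dye can make a soluble peptide insoluble, for unknown reasons, even when it sits away from the binding motif.

Tagged peptides also serve to test ring-forming enzymes. A FLAG tag that one enzyme accepts can stop another, ProcM, possibly through its dense charge, so that a working enzyme appears dead. A more neutral tag restores ring formation.

The mechanisms may differ, but both times a consequence of labelling is easily blamed on the molecule under study.

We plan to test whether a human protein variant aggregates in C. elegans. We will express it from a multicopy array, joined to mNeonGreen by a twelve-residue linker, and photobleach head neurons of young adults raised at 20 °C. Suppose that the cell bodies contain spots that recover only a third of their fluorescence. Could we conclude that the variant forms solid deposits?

Everything we would know about the variant comes through one attachment, and attachments bring surfaces that can make contacts of their own. Here mNeonGreen corresponds to the dye or FLAG, and clumping to the property wrongly assigned. We could declare a soluble variant prone to aggregation.

The conclusion would be premature. Although monomeric in vitro, mNeonGreen alone forms foci in some of these cell bodies, probably aggregates, which recover only about 30% when it is overexpressed. Weaker foci remain at single copy, so neither a lower dose nor a change of terminus settles the matter.

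1. Image unfused mNeonGreen, matching promoter, expression, neurons and age.
2. Rebuild the fusion at similar expression with monomeric EYFP (A206K), which stays diffuse by itself.
3. Attribute spots to the variant only if they survive this swap near native levels, are absent from the matching tag-only control, and agree with antibody staining.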